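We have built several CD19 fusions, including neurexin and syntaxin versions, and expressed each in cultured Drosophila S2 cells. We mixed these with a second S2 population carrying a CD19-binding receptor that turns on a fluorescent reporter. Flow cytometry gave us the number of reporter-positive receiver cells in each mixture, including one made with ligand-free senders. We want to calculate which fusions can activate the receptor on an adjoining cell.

The calculation follows from how a receiver becomes fluorescent. Synthetic Notch responds to surface ligand on a touching cell, and it also fires occasionally without ligand. Let b be the probability of background labeling and p the independent probability of ligand-driven labeling. A cell stays dark only if neither happens, so the positive fraction f obeys 1 − f = (1 − b)(1 − p). Therefore p = (f − b)/(1 − b).

In a brain, p combines synaptic and nonsynaptic contacts. Reading it all as connectivity overcounts partners, which can happen with neurexin fusions even when they stain convincingly at active zones. Targeting domains must then be chosen by testing known non-partners. Findings are mixed across laboratories, so verify that in your circuit before tracing.

S2 cells form no synapses, and activation by ordinary contact is exactly what you are measuring. No synaptic share needs separating out. Estimate b from the ligand-free mixture, keep cell ratios and gates matched, and calculate p for each replicate. Accept fusions reproducibly above zero as functional ligands.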